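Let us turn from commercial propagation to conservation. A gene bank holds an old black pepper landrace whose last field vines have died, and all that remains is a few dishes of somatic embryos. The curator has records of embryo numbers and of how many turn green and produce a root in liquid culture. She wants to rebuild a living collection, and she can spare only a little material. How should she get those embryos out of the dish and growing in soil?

She should convert them in hormone-free liquid Schenk and Hildebrandt medium with 3% glucose replacing all sucrose. In pepper, that choice largely decides root quality and survival. You might reach for 3% sucrose, and most embryos would convert, but their taproots would be weak. Expect to lose about half during hardening, even after rooting on charcoal medium. Glucose builds thick taproots, and nearly all such plantlets should survive direct potting under controlled conditions. The evidence covers few varieties, so she should first follow three flasks per sugar through hardening.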